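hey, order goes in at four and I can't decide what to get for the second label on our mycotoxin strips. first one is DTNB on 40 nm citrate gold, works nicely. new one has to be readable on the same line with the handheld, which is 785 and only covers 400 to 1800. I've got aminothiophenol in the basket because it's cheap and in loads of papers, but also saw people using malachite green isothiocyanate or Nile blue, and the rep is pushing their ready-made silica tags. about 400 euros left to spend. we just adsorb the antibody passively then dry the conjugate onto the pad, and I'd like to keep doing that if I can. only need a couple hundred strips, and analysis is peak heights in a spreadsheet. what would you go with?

I'd get malachite green isothiocyanate and drop the aminothiophenol. The dye binds gold well, is bright at 785, and works at low enough coverage to leave room for passive antibody adsorption. The smallest pack is plenty, though check the price fits. Read it near 1170 or 1615, whichever is cleaner on your strips, against DTNB at about 1335.

4-Aminothiophenol can clump citrate gold before the antibody goes on. Thiophenols with an electron-donating group like amino tend to leave less of the negative charge that keeps particles apart. It can also couple to itself under the laser and grow new bands, making peak heights unreliable. Nile blue is my fallback if price or stock is a problem: it's cheap, with a well separated peak near 590, but it's only adsorbed, so it can leach or move between particles. Silica tags are robust, but would eat your budget and usually need covalent coupling.

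Add anhydrous DMSO to the order if you have none, and freeze the stock in dark aliquots. Try 0.1, 0.3 and 1 µM final, added with fast mixing, and keep the highest dose that stays red. After 15 minutes, spin off the free dye, then add antibody, block and dry as usual.

Before making the full batch, run a blank strip and each label alone. That gives you the nitrocellulose background and any crosstalk to subtract in your spreadsheet.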